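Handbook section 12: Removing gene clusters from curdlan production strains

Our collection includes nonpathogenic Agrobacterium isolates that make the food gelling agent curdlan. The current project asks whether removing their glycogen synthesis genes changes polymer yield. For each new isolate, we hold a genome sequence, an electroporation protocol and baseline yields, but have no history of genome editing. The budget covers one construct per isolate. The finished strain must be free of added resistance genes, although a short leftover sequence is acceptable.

Spend the single construct on a replicating donor. A conventional sacB suicide vector may give no crossovers in an untested isolate, even if it works in a relative. Extra screening and harsher counterselection cannot recover an event that never occurred.

1. **Test untransformed cells on each antibiotic.** Native resistance, especially to kanamycin, can masquerade as success.
2. **Use a border-free pVS1 backbone carrying sacB, eforRed and its own resistance gene.** Replication should extend the opportunity for recombination, while red reveals lingering backbone.
3. **Place spectinomycin resistance and sfGFP between roughly 1 kb arms, with directly repeated FRT sites around the marker pair.** Resistance alone cannot demonstrate integration of a replicating plasmid, so the inside and outside need different labels.
4. **Electroporate and incubate for three days at 28°C, initially on 100 µg/mL spectinomycin.** This establishes the donor.
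5. **Grow about eight separate overnight broths without antibiotics.** Cells need a chance to shed the plasmid, and direct streaking onto sucrose can cure them poorly.
6. **Spread on M9 containing spectinomycin and 10% sucrose.** This favors cells that have kept the cassette and lost sacB.
7. **Choose green, non-red colonies and restreak on that medium.** Wait for pigment, because some survivors escape sucrose with the backbone still present.
8. **Run PCR from beyond both arms.** Free donor cannot produce this band.
9. **Excise the cassette with an unstable Flp plasmid.** Green should vanish and the band should shrink, leaving one FRT scar. Passage without antibiotics and replica-plate to establish loss of the helper.
10. **Sequence the genome before comparing yield with the parent.** Unintended changes could distort the comparison.

Experience with this design is narrow, and its recombination frequency is unknown. Log candidates tested and confirmed for each isolate. Strains that readily give verified integrants can use ordinary unmarked exchange.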